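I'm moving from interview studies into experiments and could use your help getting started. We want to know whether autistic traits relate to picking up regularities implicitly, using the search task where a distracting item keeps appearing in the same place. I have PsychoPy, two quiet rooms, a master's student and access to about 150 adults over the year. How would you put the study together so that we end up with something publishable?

I would run one preregistered correlational study, ideally as a Registered Report, so that publication doesn't depend on finding an association. The group effect is robust, but individual learning scores are noisy, and 150 people gives 80% power only for observed correlations of about .23.

- Adapt Wang and Theeuwes's 2018 task, with eight items, a shape target and a colour distractor on two thirds of trials. Put 65% of distractors in one location, counterbalanced across people.
- Run 40 practice trials and about 720 main trials, allowing an hour. Finish by asking where distractors appeared most, with a confidence rating, to assess awareness.
- Use the Autism-Spectrum Quotient as a continuous score, and record age, ADHD traits and anxiety.
- Define learning as rare-location minus frequent-location response time, excluding errors, responses under 200 ms and location repeats.
- Make the location by trait interaction your main test, in a mixed model with random location slopes for participants.
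- Check that any association survives adjustment for capture (rare-location minus distractor-absent response time), because more distractible people have more to suppress and can look like better learners. Use separate rare-location trials for each score.

Spend two months building and piloting with about 15 people, with identical setups in both rooms, then have your student test six a week. Run the whole analysis on the pilot files to catch unlogged variables. Report split-half reliability with and without bivariate outliers, since a few extreme people can inflate it. If it is near zero, a null says little.

If people can return, a second session is probably your best upgrade. If recruitment looks tight, prescreen and oversample high and low scorers.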